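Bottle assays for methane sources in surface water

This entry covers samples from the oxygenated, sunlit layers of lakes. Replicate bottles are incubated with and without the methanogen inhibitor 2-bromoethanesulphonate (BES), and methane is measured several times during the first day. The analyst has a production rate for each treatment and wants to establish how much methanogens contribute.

Measure methanogen activity directly before assigning a source, because BES can itself multiply methane production in these waters.

1. Quantify mcrA transcripts initially and finally, especially in unamended bottles. This methanogen marker provides independent evidence, and its absence at adequate sensitivity suggests little contribution.

2. Compare methane slopes with a two-sided test, since BES can move them either way.

3. Set no upper limit on methanogenesis from equal slopes. Stimulation could have replaced whatever production was successfully blocked.

4. Without independent evidence, label control minus BES as a net effect. Stimulation is too variable for a fixed correction.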